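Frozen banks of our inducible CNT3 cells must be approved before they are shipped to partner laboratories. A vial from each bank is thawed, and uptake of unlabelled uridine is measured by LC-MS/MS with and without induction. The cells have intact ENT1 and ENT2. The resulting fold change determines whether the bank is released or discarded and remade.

Most people first add dipyridamole to silence both ENTs. This can raise uridine controls disproportionately, roughly halving the fold change and making good banks look poor.

1. Compare no inhibitor, 50 nM nitrobenzylthioinosine and 5 µM dipyridamole on a trusted bank, since evidence covers only one cell system. Include substrate-free blanks for each to detect retained cellular uridine.
2. Fix the condition with the highest unsubtracted induced/uninduced ratio, probably nitrobenzylthioinosine, and base release limits on known-good banks.
3. Reassess if the substrate changes, because gemcitabine can benefit from dipyridamole.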